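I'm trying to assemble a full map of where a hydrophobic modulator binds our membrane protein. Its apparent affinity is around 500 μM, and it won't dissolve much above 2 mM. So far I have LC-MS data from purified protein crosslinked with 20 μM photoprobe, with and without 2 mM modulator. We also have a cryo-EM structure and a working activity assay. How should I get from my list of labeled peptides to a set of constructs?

Competition depends on affinities as well as amounts, so a hundredfold surplus need not clear a true site. At equilibrium, the surviving fraction of labeling is (1 + P/Kp)/(1 + P/Kp + L/KL), with P and L the free probe and modulator concentrations and Kp and KL their dissociation constants. If Kp were 2 μM, roughly three quarters of your signal would survive. Joint occupancy could also preserve it.

Start with a probe dilution series, and identify peptides whose labeled fraction rises early and flattens. Then repeat competition, in replicate, using as little probe as you can detect. Build constructs first for early-labeling sites that are protected. Treat unprotected ones as undecided, and include them when they saturate reproducibly and your structure or activity data suggest a pocket. Leave linear responders until last.

Choose residues by docking probe and modulator into the state the modulator favors, allowing an offset of one or two helical turns from each adduct. Assay every mutant with and without modulator.

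Some undecided sites will be probe-specific or nonspecific. The case for retaining them rests on one protein, so benchmark against an independently established site if possible.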